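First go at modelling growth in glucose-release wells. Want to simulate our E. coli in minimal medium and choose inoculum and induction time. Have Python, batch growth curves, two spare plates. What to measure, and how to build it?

Model biomass and glucose with SciPy's solve_ivp (LSODA), using dX/dt = µX and dS/dt = F(t) − µX/Y, with Monod kinetics. Fit maximum growth rate from your curves, starting with Y at 0.45 g/g and fixing Ks near 0.02 g/L.

Use plate one to measure release, F(t), in cell-free medium, alongside cultures started at OD 0.05, 0.2 and 0.5. Use your complete medium in the cell-free wells too, since ammonium roughly halves measurable release from standard silicone plates. Sacrifice triplicates at 2, 4, 8, 12, 24 and 48 h for glucose, OD and pH. Assume 0.4 g/L dry weight per OD until calibrated. If late growth falls short despite steady pH, add maintenance.

Choose an inoculum that exhausts accumulated glucose at a convenient hour, and induce shortly afterwards. Test that on plate two with three induction times and uninduced controls, since expression slows growth.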